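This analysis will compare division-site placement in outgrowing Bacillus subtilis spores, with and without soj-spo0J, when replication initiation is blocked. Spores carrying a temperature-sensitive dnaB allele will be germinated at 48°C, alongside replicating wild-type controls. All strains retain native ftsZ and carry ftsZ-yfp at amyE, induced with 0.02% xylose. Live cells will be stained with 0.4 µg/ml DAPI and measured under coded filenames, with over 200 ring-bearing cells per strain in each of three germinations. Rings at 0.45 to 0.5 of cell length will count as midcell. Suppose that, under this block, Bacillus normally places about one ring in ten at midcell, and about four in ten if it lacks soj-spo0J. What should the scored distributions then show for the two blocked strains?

The rings scored will contain an extra, tagged FtsZ, which in excess could assemble at abnormal sites. However, induction is low, native FtsZ remains, and both blocked strains carry the same fusion. It would have to act very differently in the two to erase a fourfold gap, and general misplacement would show in the replicating controls, whose rings should be overwhelmingly central. We therefore expect about 10% of rings at 0.45 to 0.5 in the blocked strain retaining soj-spo0J, with most lying off-centre beside the unreplicated nucleoid. Without soj-spo0J, a clear midcell peak should hold about 40%. With sampling error of roughly two to four percentage points, each germination should resolve the difference.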